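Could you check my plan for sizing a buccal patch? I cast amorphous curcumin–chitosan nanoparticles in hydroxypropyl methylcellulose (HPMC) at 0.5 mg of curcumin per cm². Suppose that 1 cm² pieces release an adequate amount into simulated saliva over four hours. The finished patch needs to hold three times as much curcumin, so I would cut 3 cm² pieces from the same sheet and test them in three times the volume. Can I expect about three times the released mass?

Yes, that is a reasonable expectation. The time to distrust such scaling is when you pack more drug into each square centimetre. In HPMC films carrying amorphous nanoparticles of a poorly soluble drug, higher loading can reduce even the absolute mass released, so release has to be measured at the intended loading. Your patch comes from the same sheet, however, and the medium scales with it. Your test at 0.5 mg/cm² is already at the product's loading. Keep the HPMC, multiply by three, and proceed with routine testing of the finished patch.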